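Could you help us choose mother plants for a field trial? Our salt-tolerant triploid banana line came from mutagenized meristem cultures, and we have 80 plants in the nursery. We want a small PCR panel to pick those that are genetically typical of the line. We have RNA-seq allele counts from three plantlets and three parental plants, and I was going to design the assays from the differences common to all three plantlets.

First establish what is typical. Plantlets from one culture can carry different deletions or mixtures of cell lineages. A deletion present in most of your nursery could appear in just one sequenced plantlet, and your filter would discard it. Pooling reads can hide it too, because intact samples supply the missing alleles.

1. Define a baseline of sites heterozygous in every parental sample, starting with depth above 10 and more than five reads per allele.

2. Compare each plantlet with that baseline on its own. This matters most. Plot losses at well-covered sites, inspecting short runs of neighboring genes as well as broad windows. Judge noise from comparisons among the parental samples.

3. Restore sites removed by SNP-cluster filters. Within a one-copy deletion, expect fewer heterozygous sites, with fractions shifted from 1/3 or 2/3 to 1/2.

4. Accept incomplete loss. When a proportion f of cells lacks a copy, its unique alleles have a fraction of about (1−f)/(3−f), or 0.2 if half the cells are affected. Label regions as shared or sample-specific, and retain both.

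5. Sequence a couple of sites per region in genomic DNA to exclude allele-specific expression. Confirm copy number by digital PCR or DNA depth.

6. Genotype the nursery plants at those sites, testing roots, rhizomes and leaves alongside parental controls. Shoots may retain an allele that roots have lost. This survey tells you which deletions predominate and which plants are chimeric.

7. Add point markers using your original agreement rule. Require absence from related cultivars and validate them in independent plants.

Choose mothers that carry the markers and the predominant deletion pattern most consistently across organs, then recheck their propagules. Your line may prove uniform, but the survey is how you find out. The scan misses unexpressed and homozygous regions, and the panel will not establish what causes tolerance, so keep testing the trait.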